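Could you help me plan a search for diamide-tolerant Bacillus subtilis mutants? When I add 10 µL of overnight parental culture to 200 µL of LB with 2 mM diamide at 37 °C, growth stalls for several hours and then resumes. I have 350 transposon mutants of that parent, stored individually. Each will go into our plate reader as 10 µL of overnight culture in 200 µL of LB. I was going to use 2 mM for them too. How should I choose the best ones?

The usual approach is to carry the growth-curve dose straight into the screen, and it fails when the screen requires scattered cells to form colonies on agar. Cells in liquid probably clear diamide together, while an isolated cell on agar faces continual resupply, so plates can need about a tenth as much. Your mutants, however, will grow in the same liquid, volume and inoculum in which you established the dose. Go ahead with 2 mM.

1. Grow the mutants and parent overnight under matching conditions. Check that their densities are similar, because a heavier inoculum shortens the delay.
2. Prepare LB with 2 mM diamide on the day, keeping it away from heat and light until use.
3. Dispense 200 µL per well and add 10 µL of culture. Give every microplate at least three parental wells and a medium blank.
4. Follow OD600 for 30 hours at 37 °C, shaking as you did before, and record when each well reaches 0.5. Mark wells that never get there as not reached.
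5. Calculate the mean and standard deviation of the parental times on each microplate. Shortlist mutants that beat that mean by more than one standard deviation.
6. Rank the shortlist by mutant time divided by mean parental time, with the smallest ratio first. The cutoff is lenient, so repeat these mutants from fresh cultures.
7. Map the insertions in those that hold up, and build clean deletions in the parent.
8. Test the deletions at several diamide concentrations. Their order can change with dose, and some may show no advantage once rebuilt.

The deletions that consistently recover ahead of the parent are your best mutants. Any claim about other oxidants will need its own assay.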